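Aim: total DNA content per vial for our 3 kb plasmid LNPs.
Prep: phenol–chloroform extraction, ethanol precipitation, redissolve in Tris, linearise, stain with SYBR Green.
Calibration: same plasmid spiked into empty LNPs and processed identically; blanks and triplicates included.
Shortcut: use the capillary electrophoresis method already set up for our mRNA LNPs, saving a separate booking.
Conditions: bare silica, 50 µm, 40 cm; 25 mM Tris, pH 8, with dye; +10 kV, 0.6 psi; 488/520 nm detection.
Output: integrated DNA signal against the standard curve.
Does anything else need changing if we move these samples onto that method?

The extraction comes first for me, because lipid is what would make a plasmid LNP troublesome in bare silica. Ionisable lipid could hold DNA at the phenol interface, shield it from the dye, or coat the wall and alter electroosmotic flow. But phenol–chloroform and precipitation should remove most of it, and the standards contain the same lipids and suffer the same handling. Spiked DNA starts outside the particles, though that distinction should largely vanish once the solvent dissolves them.

Residual phenol or ethanol could slow the restriction enzyme, which matters because supercoiled and linear DNA take up dye differently. Again, the standards share that exposure, and erratic digestion or pellet loss would show in the triplicates. The digest also adds salt, magnesium and protein, which can broaden peaks, weaken fluorescence or stick to silica. These are common to every injection, and an integrated signal tolerates some broadening.

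Then I consider the capillary itself. At pH 8 the silica is negatively charged and repels DNA, while generating a strong flow towards the cathode. The plasmid migrates against that flow, so could it fail to arrive? At 250 V/cm its own motion is roughly 0.9 mm/s backwards. Electroosmosis should exceed that, and 0.6 psi, applied forwards during the run, adds about 0.8 mm/s. Free mRNA has a broadly similar mobility, so conditions that carry it to the detector should carry this too.

Plain Tris provides no sieving, so full-length plasmid and fragments will travel more or less together. That would defeat an integrity assay, but it suits a measurement of total DNA. SYBR Green matches the 488/520 nm optics, and dye in the running buffer helps keep the DNA stained in transit. It could also light up leftover mRNA from earlier runs, but RNA is repelled by the wall as well, and the blanks would reveal carryover.

I find nothing here that the preparation and matched calibration leave uncovered. Move the samples onto the existing method as written.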